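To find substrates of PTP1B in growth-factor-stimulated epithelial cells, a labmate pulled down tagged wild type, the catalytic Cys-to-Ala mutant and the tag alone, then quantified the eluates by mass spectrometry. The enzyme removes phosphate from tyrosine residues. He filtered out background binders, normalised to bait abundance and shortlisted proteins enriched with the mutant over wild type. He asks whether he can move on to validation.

Most people would start by ranking on mutant over wild type, and here that is right. The ranking can mislead with deubiquitylases, whose Cys-to-Ala mutants may become plugged by free ubiquitin and lose substrates that wild type retains. PTP1B is a phosphatase, and its active site does not recognise ubiquitin, so that concern does not apply. Removing its catalytic cysteine is an established way to retain phosphorylated substrates. He should proceed with his shortlist, confirm binding by reciprocal immunoprecipitation and test whether purified wild type dephosphorylates each candidate.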